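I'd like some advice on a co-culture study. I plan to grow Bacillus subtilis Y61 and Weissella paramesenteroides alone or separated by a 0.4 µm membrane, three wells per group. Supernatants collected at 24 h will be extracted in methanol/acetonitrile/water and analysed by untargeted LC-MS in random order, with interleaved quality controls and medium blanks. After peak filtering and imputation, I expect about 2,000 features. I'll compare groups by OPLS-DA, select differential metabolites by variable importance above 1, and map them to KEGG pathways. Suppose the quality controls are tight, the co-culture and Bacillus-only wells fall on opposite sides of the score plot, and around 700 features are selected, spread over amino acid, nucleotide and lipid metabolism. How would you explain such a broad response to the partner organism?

The obvious reading is that Weissella broadly reshapes Bacillus metabolism, through nutrient competition, acidification or cross-feeding. All are biologically plausible.

The difficulty is that this analysis would give much the same result with no response at all. OPLS-DA uses the group labels to find a separating direction, and with six samples and 2,000 features it can separate essentially any three from the other three. Variable importance is scaled so that its mean square is 1, so a cutoff of 1 commonly selects roughly a third of features even in pure noise. Your 700 is about that fraction. A random selection that large would also map across amino acid, nucleotide and lipid metabolism, because these dominate the annotations. Tight quality controls show that the instrument was stable, but say nothing about chance differences between wells.

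Permutation testing cannot rescue the model, since three against three allows only ten distinct splits and a smallest p value of about 0.1. I would use at least six to eight independent cultures per group, inspect an unsupervised PCA, and select features by fold change and false discovery rate. Compare against both monocultures, because Weissella's own products cross the membrane, and confirm leading candidates with standards in fresh cultures.

As described, the result does not establish a broad response. Real changes may be among those 700 features, but the score plot and the count cannot distinguish them from noise.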